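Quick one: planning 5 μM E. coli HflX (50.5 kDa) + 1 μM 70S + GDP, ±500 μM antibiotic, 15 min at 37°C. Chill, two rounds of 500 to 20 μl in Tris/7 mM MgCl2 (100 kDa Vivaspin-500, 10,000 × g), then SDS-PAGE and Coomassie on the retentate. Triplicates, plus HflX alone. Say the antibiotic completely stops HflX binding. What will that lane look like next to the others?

HflX starts at five copies per ribosome, all free if the antibiotic abolishes binding. During incubation and chilling it could stay soluble, stick to plastic or aggregate. Adsorbed protein is mostly lost from the sample, whereas aggregates would be retained. Substantial aggregation is unlikely in 15 minutes at 37°C, and HflX alone would reveal it unless the drug itself caused it.

At the filter, ribosomes and any split subunits stay behind, while a 50.5 kDa monomer should mostly pass. Each 25-fold concentration ideally leaves 4% of the free protein, so two leave 0.16%, or 0.008 HflX per ribosome. Ribosomes could foul the membrane and hinder passage, which the HflX-only control would miss. However, even halving transmission leaves only about 4% overall, or 0.2 per ribosome. Mimicking full occupancy requires transmission to fall to about a quarter. That is unlikely over both spins, since much of the liquid passes while the ribosomes are still dilute.

Without antibiotic, bound HflX travels with the ribosomes, up to roughly one copy each. Some may dissociate during washing, weakening the positive band without adding anything to the drug lane. On the gel, HflX runs below S1 and above the other ribosomal proteins, so it can be read separately.

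The antibiotic lane should therefore show the normal ribosomal protein ladder with a faint or absent band near 50 kDa, close to the HflX-only background. The no-drug lane should show the same ladder with a clearly stronger HflX band, and the HflX-only lane should be nearly blank.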